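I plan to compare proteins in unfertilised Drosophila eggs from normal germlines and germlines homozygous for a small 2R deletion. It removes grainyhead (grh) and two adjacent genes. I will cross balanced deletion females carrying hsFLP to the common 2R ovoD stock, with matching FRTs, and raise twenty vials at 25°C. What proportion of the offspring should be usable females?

**Best answer:** On paper it is one-sixth, but that relies on a borrowed chromosome supplying everything yours lacks. Long-kept stocks carry changes that their labels omit, and these get mistaken for properties of whatever is being tested. Wheat mappers meet this when a line supposedly missing a chromosome end retains a tiny piece of it, making markers seem to lie where they don't.

Here the incomplete label is on the 2R ovoD chromosome. It is lethal over grh alleles, probably because the transgene interrupts grh, although that has not been mapped. Your deletion removes grh, so I strongly suspect that you will get no usable females, and could wrongly blame the deletion clones.

Settle it with a cross without heat shock, alongside an independent grh allele. Non-balancer adults should approach a third if the combination is viable.

If they are absent, use the route for grh itself. Put the deletion over ubi-GFP on the same arm and FRT, with hsFLP, and heat-shock larvae at 37°C for one to two hours on two consecutive days. Hand-pick GFP-negative eggs, confirming that unshocked mothers lay essentially only fluorescent ones. Should you move on to embryos, validate the paternal marker first, because a ftz-lacZ balancer can escape detection without maternal grh.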